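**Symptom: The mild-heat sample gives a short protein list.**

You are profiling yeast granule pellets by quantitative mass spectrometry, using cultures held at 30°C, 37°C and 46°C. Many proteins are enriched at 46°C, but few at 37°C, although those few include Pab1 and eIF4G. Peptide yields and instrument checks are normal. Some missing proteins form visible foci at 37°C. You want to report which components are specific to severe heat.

**Possible cause.** The missing proteins may have left their assemblies during lysis. Associations formed under mild heat can be fragile, whereas severe heat produces sturdy granules. Longer instrument runs cannot restore material lost to the supernatant, and Pab1 and eIF4G can remain in pellets that have lost other proteins.

**Remedy.** Add a parallel preparation that is crosslinked while the cells are still intact.

1. Divide every culture, including the 30°C control, immediately after treatment. Fix a little for imaging.
2. Collect one half at once. Bring the other to 1% formaldehyde, leave it in ice water for 1 hour, quench with 0.1 M glycine, then collect and wash.
3. Bead-beat at 4°C in 50 mM Tris-HCl pH 7.6, 50 mM NaCl, 5 mM MgCl2, 0.1% NP-40, 1 mM β-mercaptoethanol and EDTA-free protease inhibitors.
4. Remove debris at 2,000 × g, reserve a total sample, and fractionate at 10,000 × g. Each spin takes 10 minutes at 4°C.
5. Heat both fractions in sample buffer for 20 minutes at 95°C to reverse crosslinks, then remove detergent and digest as usual.
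6. Divide each protein's pellet-to-supernatant ratio by its ratio in 30°C cells prepared the same way.

**Checks.** Formaldehyde can trap bystanders, so require enrichment over the fixed control. Pyk1 should remain soluble. If it does not, fix less and check cell breakage. A separate culture given 100 µg/ml cycloheximide 10 minutes before heating should lack granules that require polysome disassembly.

**Reporting.** Describe native enrichment as stable association, and foci with enrichment only after fixation as probably labile association. Never score absence from native pellets alone, and use colocalization at each temperature to identify the structures. Recovery by fixation has little testing behind it, so first try these conditions on a few proteins whose foci you can count. Reserve native material for any activity assays.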